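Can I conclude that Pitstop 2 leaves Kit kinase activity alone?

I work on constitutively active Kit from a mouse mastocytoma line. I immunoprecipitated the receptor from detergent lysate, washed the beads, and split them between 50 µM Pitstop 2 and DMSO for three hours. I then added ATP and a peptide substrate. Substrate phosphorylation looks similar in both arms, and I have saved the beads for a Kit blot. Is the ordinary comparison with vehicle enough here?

Best answer: Yes, that comparison suits your experiment.

Three hours of Pitstop 2 does cause trouble in living mast cells. With clathrin uptake shut, active Kit appears to enter through rafts and be degraded, so lost receptor can pass for lost activity. To keep it on those cells, you would combine 50 µM Pitstop 2 with 1 µg/mL filipin and confirm both surface staining and a preserved mature band. Experience with that varies between labs, so test it against vehicle and each single drug if you ever treat cultures.

You added the compound to washed immunoprecipitates. Beads have no endocytic routes or lysosomes, so the receptor cannot be diverted and filipin would have nothing to block. Finish the analysis as you would for any kinase assay:

1. Confirm that both arms received the same amounts of beads, DMSO, ATP and substrate.
2. Use a short time course to make sure that you stopped the reaction while product was still accumulating linearly. A reaction that has reached its plateau can hide inhibition.
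3. Subtract the background measured with a control IgG precipitate.
4. Blot your saved beads for Kit, and divide each corrected substrate signal by its Kit signal. This allows for uneven pipetting of the slurry.
5. Divide the normalised Pitstop 2 value by the normalised DMSO value. A ratio near one means that there is no detectable effect.
6. Repeat with independent lysates, including a Kit inhibitor such as PKC412 to show that the assay can detect inhibition. Report the ratio with its uncertainty.

If the ratio stays near one and the positive control works, your reading stands. You can say that 50 µM Pitstop 2 does not measurably inhibit isolated Kit under these conditions. State the ATP concentration as well, since it affects sensitivity to competitive inhibitors.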